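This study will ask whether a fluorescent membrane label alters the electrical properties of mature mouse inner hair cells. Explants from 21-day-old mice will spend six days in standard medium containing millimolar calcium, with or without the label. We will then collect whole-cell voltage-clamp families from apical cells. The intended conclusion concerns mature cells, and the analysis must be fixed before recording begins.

The natural first analysis compares total outward current between labelled and unlabelled cultures. That comparison is valid, but both groups might have regressed. In young post-hearing gerbil explants, apical cells lose fast BK current by about day 5 while a large slow current persists. Living mice that lose transduction also regress, over weeks, so we consider regression a likely risk here, with unknown timing.

We will therefore add acute tissue and retain the day 6 untreated group. Our primary maturity measure will be current near −25 mV, 1.0 ms into the step, before the slow component develops. Hyperpolarising steps from −64 mV will test for the immature inward rectifier I_K1, whose return in culture is less well supported.

If untreated cultures regress, we will shorten the culture or pilot about 40 µM calcium against 40 mM potassium with 1.3 mM calcium, checking that labelling is preserved. Low calcium works better in gerbils, but rescue in mice is unproven.

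We will keep standard medium and claim maturity only if BK current persists and I_K1 stays absent.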